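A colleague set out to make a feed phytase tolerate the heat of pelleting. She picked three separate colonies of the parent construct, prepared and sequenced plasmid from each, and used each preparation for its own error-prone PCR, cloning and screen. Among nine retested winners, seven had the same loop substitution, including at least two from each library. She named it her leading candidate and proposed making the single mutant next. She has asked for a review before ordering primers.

Her reading is sound, and she should order the primers.

Counting repeated mutations becomes misleading when the winners share a source that was already rich in one variant. Within a single library, a minor template species or an early PCR error can spread through a bottleneck and appear in every winner without contributing anything. In that setting, a few unselected clones are needed to show what was common beforehand.

Here, each library began with a separate template clone and was amplified and cloned on its own. A chance takeover in one would not carry into the other two, yet the same substitution emerged from all three. Repeated selection for a useful change is much the simpler explanation, and there is no reason to delay the work to sequence unscreened colonies.

She should introduce the loop substitution into her verified parent, express both versions in fresh cells and compare the activity remaining after the same heat treatment. That will show how much of the improvement the substitution provides by itself.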